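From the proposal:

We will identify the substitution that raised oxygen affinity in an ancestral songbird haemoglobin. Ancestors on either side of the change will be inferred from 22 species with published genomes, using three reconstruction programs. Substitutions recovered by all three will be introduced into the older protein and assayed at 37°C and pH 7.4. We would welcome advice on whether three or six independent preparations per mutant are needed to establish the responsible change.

Reviewer's comment: Before choosing a number, note that all the programs, and hence all the preparations, depend on one sample. Repetition downstream of a sample reduces noise but preserves its omissions, so agreement looks more convincing than it is. Clinical laboratories can miss yeast in a blood culture with two different stains, possibly because the drop examined contains none of the cells.

Your 22 species could be similarly unrepresentative. If several independently evolved an affinity-raising residue, all three programs might place it in their common ancestor. Six preparations would then give a very precise effect for a change dated too early. I cannot tell whether this has happened in these birds, and the direct evidence comes from one enzyme family.

Still, a substitution that reproduces the rise may never have occurred on your branch, so please settle placement before budgeting replicates. Add globin sequences from within each descendant group, particularly its earliest branches, and from close outgroups. Re-estimate the tree and ancestors, inspect each site's posterior probabilities at both nodes, and count independent gains. Then set replication from pilot assay variance, and spend it on the revised candidates in the revised older protein.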